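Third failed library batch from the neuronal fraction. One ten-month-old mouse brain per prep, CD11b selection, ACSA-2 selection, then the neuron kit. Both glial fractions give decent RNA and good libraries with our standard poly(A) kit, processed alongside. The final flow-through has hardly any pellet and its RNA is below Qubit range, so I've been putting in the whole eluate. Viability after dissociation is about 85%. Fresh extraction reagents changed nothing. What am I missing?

You most likely have too few neurons left by the last step for a standard library. This sequence can leave just a few tens of thousands per brain, though yields vary widely between labs and protocols, so count yours. Adult neurons lose their processes during dissociation, and many rupture or disappear during debris removal, with further losses at each column. The 85% viability describes the survivors, which are mostly glia. Your good glial libraries also argue against an extraction or kit fault.

Standard poly(A) kits typically need at least 10 to 100 ng, and using the whole eluate won't help if it contains only a nanogram. Before making another library, run the RNA on a Bioanalyzer Pico chip. If it is intact and neuronally enriched, use SMART-Seq or a similar low-input method for every fraction you will compare. If it is degraded, use a random-primed pico-input kit. Spin in low-binding tubes, leave a little liquid above the invisible pellet, lyse immediately and elute in 10 to 15 µL.

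The second possibility is that surviving neurons are being discarded. On one prep, save aliquots after dissociation, after debris removal and from every retained and unbound fraction. Count nucleated cells with a DNA dye, since debris inflates brightfield counts, and run qPCR for Snap25 and Rbfox3. Few cells and little neuronal signal before the columns implicate dissociation or cleanup, while a sharp drop at one column suggests trapping or nonspecific binding. In that case, reduce the load, collect all washes, and run the neuron kit directly on a separate portion of the suspension.

Include Cldn5 and Olig2 in that qPCR, since endothelial cells and oligodendrocytes sometimes escape depletion. If endothelium persists, try 10 µL of CD31 MicroBeads with the anti-biotin beads. For oligodendrocytes, try prior anti-O4 depletion. Neither will raise yield, so recheck recovery along with purity.

If low-input libraries still fail, or you need representative neuronal subtypes, I'd switch to nuclei. Snap freeze one hemisphere and use the other for your working glial selections, checking that yields remain sufficient. Dounce the frozen half with RNase inhibitor, remove myelin, and sort 50,000 to 100,000 NeuN-positive nuclei for a low-input total RNA library, counting intronic reads. Compare experimental groups within each cell type, because nuclear and whole-cell profiles differ. I wouldn't pool brains to rescue the current method, as that spends animals on the same biased set of survivors.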